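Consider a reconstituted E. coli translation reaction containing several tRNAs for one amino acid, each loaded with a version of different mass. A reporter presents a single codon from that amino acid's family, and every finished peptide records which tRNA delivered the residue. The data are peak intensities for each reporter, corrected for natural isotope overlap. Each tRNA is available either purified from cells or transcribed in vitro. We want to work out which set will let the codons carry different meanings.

The usual choice replaces only broad wobble readers with transcripts, which overlooks their rivals' strength. If tRNA i has charged concentration cᵢ and decoding efficiency kᵢ, its peak grows approximately in proportion to kᵢcᵢ. Therefore its share is Iᵢ/ΣI ≈ kᵢcᵢ/Σkc, where I is corrected intensity.

Only relative efficiency matters. Native modifications probably raise k enough to offset a mismatch. Hyperaccurate ribosomes suppress k for third-position G:A pairs (anticodon base first), but tolerate C:A, so native invaders persist. Hence, level the efficiencies by transcribing every competitor, use hyperaccurate ribosomes, and assign codons from measured shares.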